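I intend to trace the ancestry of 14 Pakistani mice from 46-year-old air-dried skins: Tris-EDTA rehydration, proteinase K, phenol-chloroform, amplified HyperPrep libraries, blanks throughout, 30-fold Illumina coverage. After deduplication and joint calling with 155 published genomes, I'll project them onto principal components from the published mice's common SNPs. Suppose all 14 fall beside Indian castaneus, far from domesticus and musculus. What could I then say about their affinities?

Consider what the DNA has been through. As each skin dried, nucleases cut it until water became scarce, and it then spent 46 years slowly losing purines and breaking further. Some cytosines, mainly in single-stranded ends, deaminated to uracil and may be read as thymine after amplification. Rehydration and extraction should add little to that damage, so you will be sequencing short molecules whose bases are overwhelmingly the original ones.

Could those C-to-T changes move the mice on your plot? In dry skins of this age, I would roughly expect a few percent or less of terminal cytosines to be affected, and far fewer internally. The lesions fall at different positions in different molecules, so at 30-fold coverage after deduplication they seldom become genotypes. You are also using common SNPs and axes defined by the published mice, which excludes nearly all damage-only variants. To fake castaneus ancestry, errors would have to favour castaneus alleles at a great many informative sites, and deamination has no such preference.

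Short fragments can also favour reference alleles or leave missing calls. The reference is mostly domesticus, so that bias would pull towards domesticus, while poorly handled missing data would pull towards the origin. Neither plausibly puts all 14 beside Indian castaneus, and a transversion-only projection would be an easy confirmation against damage.

You could therefore say that these mice have predominantly castaneus-like nuclear ancestry and, among the populations sampled, lie closest to Indian castaneus on those axes. That is a real affinity. It would not show that they are identical to the Indian populations, descended from them or free of minor admixture, because projection cannot display variation that the reference panel lacks. Those finer claims would need allele-sharing statistics or direct estimates of divergence.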